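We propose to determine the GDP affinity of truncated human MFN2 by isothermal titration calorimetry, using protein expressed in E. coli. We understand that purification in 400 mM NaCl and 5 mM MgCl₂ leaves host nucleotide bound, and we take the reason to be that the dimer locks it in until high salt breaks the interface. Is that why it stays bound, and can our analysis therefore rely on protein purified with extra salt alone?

Injection heats arise from binding at available sites, so resident nucleotide distorts the isotherm. Conventionally purified MFN2 is loaded and mostly dimeric. It releases GDP slowly, and its dimers outlast hydrolysis. That the dimers further hinder exchange is likely, but is an inference. Salt could weaken them while the absence of magnesium loosens the nucleotide, or magnesium-free washing and dialysis could account for most of the removal. Extra salt alone is therefore an unsafe shortcut, whereas the combined treatment works.

Lysis and Ni-NTA will use 1 M NaCl at pH 7.5, followed by overnight dialysis against 800 mM NaCl. Magnesium will be excluded until gel filtration into calorimetry buffer containing 5 mM MgCl₂. We will verify nucleotide removal by calibrated HPLC of a known amount of denatured protein, and monomeric mass by gel filtration with light scattering.

Stripped preparations can show only about half a site per molecule. We will therefore titrate the verified protein and let stoichiometry float alongside affinity and enthalpy.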